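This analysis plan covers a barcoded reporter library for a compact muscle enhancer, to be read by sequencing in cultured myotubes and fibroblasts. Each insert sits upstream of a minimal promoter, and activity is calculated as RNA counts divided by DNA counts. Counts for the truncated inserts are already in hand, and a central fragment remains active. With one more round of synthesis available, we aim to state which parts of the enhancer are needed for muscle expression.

We will not classify flanks as dispensable from truncations, because a core that works alone can be silent between mutated flanks. Deletion and substitution create different spacing and junctions. We will therefore delete the left flank, the right flank and both, then make matching constant-length substitutions with two different replacement sequences. Each insert will be compared with the intact enhancer in each cell type. Weaker myotube activity or new fibroblast activity will disqualify the core as an equivalent. How often these tests disagree is unknown, so we will report each separately.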